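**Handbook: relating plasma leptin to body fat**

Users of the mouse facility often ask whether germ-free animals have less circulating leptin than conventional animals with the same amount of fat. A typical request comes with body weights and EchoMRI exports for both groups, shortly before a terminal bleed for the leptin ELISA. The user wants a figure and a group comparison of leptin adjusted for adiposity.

1. **Adjust leptin for dissected fat.** The scanner can mistake part of the enlarged germ-free caecum for fat, making leptin look falsely low for the animal's adiposity.
2. **Do not try to rescue the scan value.** The error differs between mice and survives any body weight correction. Caecum-free rescans can inflate conventional readings.
3. **Have one operator weigh the mouse, then take out and weigh its full caecum.** Left in place, it identifies the group.
4. **Pass the coded carcass to a blinded dissector.** This person weighs interscapular brown, inguinal and visceral fat, cut to set landmarks so that expectations cannot guide the trimming.
5. **Fit leptin = intercept + group effect + slope × summed depot mass.** Label the covariate an adiposity index, because dissection misses some fat.
6. **Graph scan values against depot totals for each group.** The artefact is not widely validated, and raised or noisier germ-free readings would suggest it affects your cohort.

If the carcasses are already gone, tell the user that scans cannot support a comparison at equal fatness.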